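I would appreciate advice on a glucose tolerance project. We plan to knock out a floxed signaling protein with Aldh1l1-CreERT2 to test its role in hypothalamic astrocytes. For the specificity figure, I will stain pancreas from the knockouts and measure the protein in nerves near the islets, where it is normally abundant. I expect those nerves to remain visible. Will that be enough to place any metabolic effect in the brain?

No, because a visible nerve may still have lost much of its glial protein. With this driver, Cav2 can fall in the nerves of tongue tumors, most likely through Schwann cell recombination. That does not establish loss in pancreas, but it makes a check necessary.

Add Cre-negative floxed littermates on the same tamoxifen schedule. Stain pancreas from both groups for your protein together with Schwann cell and axonal markers. Draw nerve outlines from the markers, so you include dim bundles, and compare background-subtracted intensity in the glial area with one average per animal.

A decrease limited to Schwann cells means you should consider them targeted. If you see no decrease, or the axons dim as well, verify induction in brain and score a Cre reporter in SOX10-positive pancreatic cells.

Liver also expresses Aldh1l1, which matters greatly for glucose tolerance regardless of what the nerves show. Describe any metabolic change as resulting from deletion in Aldh1l1-expressing cells, and try a manipulation confined to hypothalamic astrocytes before placing it in the brain.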